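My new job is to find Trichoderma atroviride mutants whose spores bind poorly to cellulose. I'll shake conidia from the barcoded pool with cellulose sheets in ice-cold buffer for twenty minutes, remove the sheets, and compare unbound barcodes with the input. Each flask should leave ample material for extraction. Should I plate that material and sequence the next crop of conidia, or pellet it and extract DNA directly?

This involves reading a mould's barcode proportions from a shaken flask, which can be unreliable. When competitors grow without breaking apart and mingling, luck may settle their shares. That is probably why this species' liquid-grown mycelium gives nearly unrelated replicate scores, and why I would choose plates and new conidia for a growth screen.

But that process needs germination and hyphal growth, and twenty minutes in ice-cold buffer allows neither. What comes out will be the same separate spores that went in, each with its own nucleus. Their counts already measure what I want, and another generation would only add differences in growth and sporulation.

I'll pellet the unbound conidia, extract their DNA directly, and compare each barcode's relative abundance with the input.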